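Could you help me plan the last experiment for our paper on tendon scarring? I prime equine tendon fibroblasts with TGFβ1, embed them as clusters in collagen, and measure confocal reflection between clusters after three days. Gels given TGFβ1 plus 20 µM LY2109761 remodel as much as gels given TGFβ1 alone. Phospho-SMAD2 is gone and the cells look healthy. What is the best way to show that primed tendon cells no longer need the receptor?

Lower the dose before making that claim. In human dermal fibroblasts, LY2109761 suppresses remodeling near 2 µM but induces it at 20 µM through MEK–ERK, even without TGFβ. SMAD stays silent and cells survive, so both your checks would miss this. The evidence comes from one culture system, and horse cells need their own titration.

First confirm that TGFβ still increases remodeling in your primed cells. Then test 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ. Add the drug 90 minutes ahead and match DMSO at 0.2% or less.

Calculate inhibition as (T − D)/(T − C), using reflection with TGFβ (T), TGFβ plus drug (D) and vehicle (C). Inspect the points before fitting. If remodeling falls and then returns, and the top dose alone exceeds vehicle, the drug is stimulating your cells.

Use the lowest dose that silences SMAD and suppresses remodeling without raising phospho-ERK relative to total ERK or killing cells. A MEK inhibitor alone cannot settle this, because it also blocks TGFβ-driven remodeling.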